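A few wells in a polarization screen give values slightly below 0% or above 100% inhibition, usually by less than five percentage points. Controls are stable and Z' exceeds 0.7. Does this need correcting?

No, this is ordinary scatter. The 0% and 100% marks are the means of your controls, so individual wells will fall on either side of them. At a Z' of 0.7, with similar noise in both controls, one standard deviation is about five percentage points, so your excursions are well within expectation.

Keep the values as they are, because clipping them to 0 or 100 biases averages, curve fits and hit thresholds. Continue normalizing each plate to its own controls. A well deserves a second look only if it lies well beyond three standard deviations outside the range or does so repeatedly. In that case, compare its total fluorescence intensity with the controls to check for compound fluorescence, quenching or a dispensing error.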